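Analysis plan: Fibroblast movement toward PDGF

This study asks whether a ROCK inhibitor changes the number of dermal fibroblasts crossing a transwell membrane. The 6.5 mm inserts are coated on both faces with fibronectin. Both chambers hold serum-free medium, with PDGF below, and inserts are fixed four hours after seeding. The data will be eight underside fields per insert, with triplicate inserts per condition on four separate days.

The primary outcome will be the usual underside count. That count understates crossing when cells pass through and then detach into the lower well, a concern mainly in assays lasting a day or more, particularly with serum on top or treatments that affect anchoring. Such assays require floor and floating cells to be added.

Although this inhibitor acts on the cytoskeleton, our incubation lasts only four hours without serum. Cells have little time to cross and then detach, so no lower-well harvest or correction is planned.

We will average the eight fields from each insert, counted blind to treatment, and multiply by 0.33 cm² divided by the field area in cm². Triplicates will be averaged to give one value per condition per day. We will calculate the log ratio of inhibitor to vehicle for each day, then report the back-transformed mean and its 95% confidence interval. Seeding numbers will be matched and viability checked in parallel. Conclusions will concern crossing during the first four hours.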